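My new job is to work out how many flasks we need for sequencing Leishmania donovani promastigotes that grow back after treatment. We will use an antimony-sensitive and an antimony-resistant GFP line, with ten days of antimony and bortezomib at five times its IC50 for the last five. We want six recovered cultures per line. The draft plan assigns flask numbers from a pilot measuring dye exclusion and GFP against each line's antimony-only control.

That pilot could send my spare flasks to the wrong line. Under this treatment, sensitive cells score close to their control, but most cultures have not regrown three weeks after washing. Resistant cultures show hardly any viable cells and come back reliably. I need the pilot to tell me what fraction of flasks will yield a growing population.

First, I will treat twelve independent cultures per line, alongside antimony-only controls. At washout I will note absolute viable counts as well as ratios. I will wash all cultures at 1800 × g for 10 minutes, resuspend them in drug-free growth medium at 26 °C and look weekly for motile promastigotes.

On day 21, I will calculate p, the number regrown divided by the number washed, for each line. To average six recoveries I need 6/p flasks, plus a margin for chance. If p is zero, I have no basis for scaling up on that timetable. Negatives will stay for six to eight weeks, since even cultures given only antimony can need five.

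Alongside this, I will count viable cells in treated and control samples of the sensitive line, wash thoroughly and plate a limiting dilution. I will score it weekly for six to eight weeks and compare regrowth per cell counted as viable.

If the treated cells eventually catch up with the controls, the problem is delay, and I will book a later sequencing date and recalculate p for that day. If they remain far behind, I will plan for lasting failure in most of those cells and increase flask numbers according to the final regrown fraction. If no flask returns, I will record no regrowth by the final day and pilot a lower dose. I will order the main batch only once I have a usable p for each line.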